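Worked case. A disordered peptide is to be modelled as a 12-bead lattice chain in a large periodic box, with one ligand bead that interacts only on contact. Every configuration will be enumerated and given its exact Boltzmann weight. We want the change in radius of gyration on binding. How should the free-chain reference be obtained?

The handiest reference is the subset of configurations without contact. Such leftovers can be unrepresentative when binding prefers some shapes and sampling is limited. In atomistic replica exchange, unbound frames can be about 1 Å more expanded than a separate ligand-free run, probably because compact forms get captured. The result is false compaction.

That mismatch requires imperfect sampling or some lingering influence of the ligand. Enumeration leaves no sampling error, and this ligand exerts no force beyond contact. In a large box, it also has practically the same room whatever shape the chain takes.

The noncontact configurations therefore represent the free chain. Calculate their weighted mean radius of gyration, and subtract it from the weighted mean of the contact configurations.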